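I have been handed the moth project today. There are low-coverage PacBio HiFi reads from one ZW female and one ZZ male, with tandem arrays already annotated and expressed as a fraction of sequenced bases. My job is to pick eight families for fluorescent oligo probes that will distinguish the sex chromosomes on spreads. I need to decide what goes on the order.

Normally I would rank by female/male ratio, but even long-read totals ignore position and let autosomal copies swamp W enrichment. My best score could be an autosomal polymorphism, however large the excess. So I will reserve at least four probes for highly and moderately abundant tandem families, whatever their ratios. Up to four go to biased families (ratio ≥ 2, below 0.75, or no male reads), most abundant first. Rare, strongly female-biased ones stay eligible because they might mark W alone. Then I will compare sites in several moths per sex.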